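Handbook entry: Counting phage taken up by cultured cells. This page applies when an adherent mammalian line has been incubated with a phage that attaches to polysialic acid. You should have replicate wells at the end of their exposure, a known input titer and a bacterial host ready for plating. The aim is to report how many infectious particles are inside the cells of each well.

1. Rinse twice with medium to remove free phage. Skip acid, which can harm cells yet leave phage attached, and do not rely on proteases, which inactivate it incompletely.
2. Apply fresh medium with 1 mg/mL polysialic acid three times, for five minutes each at 37 °C. Soluble receptor displaces surface phage that would otherwise count as uptake.
3. Rinse five times with PBS to carry released particles away.
4. Harvest matched wells identically, lysing only one, so the other reveals external leftovers.
5. Report lysed minus unlysed titer, provided the latter is comparatively small. Otherwise the difference is unreliable.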